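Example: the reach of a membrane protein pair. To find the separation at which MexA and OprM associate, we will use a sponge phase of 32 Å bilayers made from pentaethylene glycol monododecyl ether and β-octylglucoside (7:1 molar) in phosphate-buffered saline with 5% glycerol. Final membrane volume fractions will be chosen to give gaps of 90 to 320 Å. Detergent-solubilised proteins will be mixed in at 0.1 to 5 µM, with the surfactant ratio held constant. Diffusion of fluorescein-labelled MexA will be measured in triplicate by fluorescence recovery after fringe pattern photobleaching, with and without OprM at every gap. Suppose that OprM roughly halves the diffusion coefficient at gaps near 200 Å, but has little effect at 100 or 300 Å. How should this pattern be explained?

Let's ride along with MexA. As it leaves its micelle, its lipid anchor enters a bilayer, where it slides freely. OprM sits in a bilayer too, projecting roughly 100 Å into the water. If MexA catches an OprM from the facing membrane, it must drag a complex anchored in both, and it slows.

Could the proteins have changed the gap we think MexA sees? Even 5 µM OprM trimer is under 1 mg/mL, against roughly 90 to 260 mg/mL of surfactant. Moving a 200 Å gap to 100 or 300 Å would require a change of tens of percent in membrane content, or wholesale restructuring. With so little protein and the surfactant ratio fixed, that is unlikely. A complex might pinch its surroundings slightly, broadening the peak. Nor does dilution alone explain the slowing, because we compare with and without OprM at each gap.

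We should read this as MexA and OprM associating across facing bilayers, with a preferred span near 200 Å, comparable to the periplasm. At 300 Å they cannot reach each other, while at 100 Å the gap is too tight for the extended complex to fit. Binding side by side in one bilayer would not give this peak.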